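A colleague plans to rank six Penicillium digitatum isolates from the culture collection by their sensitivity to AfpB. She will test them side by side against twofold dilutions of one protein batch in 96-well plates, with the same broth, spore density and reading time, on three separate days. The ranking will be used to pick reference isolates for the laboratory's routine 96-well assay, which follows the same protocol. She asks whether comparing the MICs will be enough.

The reference isolates will be used in the very same 96-well assay that ranks them. No concentration is being carried into another kind of culture, so the plate MIC is the right measure.

Trouble with AfpB arises when a plate value is used to choose a shake-flask dose. When the protein goes in with the spores, at least one P. digitatum strain shows no measurable flask growth after 48 hours at a sixteenth of the reported MIC, and is about 95% short of normal biomass at 1/130. Someone who needs mycelium from such flasks has to choose the dose from flask growth. Her plan involves neither a flask harvest nor a claim about one, and she can proceed in the ordinary way.

She should first count each spore suspension and adjust all six to the same density, so that differences in inoculum do not pass for differences in sensitivity.

Next, she should dispense a common dilution series into replicate wells for every isolate. Each isolate needs protein-free growth controls, and each plate needs uninoculated blanks. Changing the positions of the isolates between days will keep edge effects from always falling on the same one.

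She should then incubate the plates together and read them at the protocol's fixed time. After confirming that the growth controls have grown and the blanks are clear, she can record the lowest concentration that prevents growth, using one criterion throughout. An isolate that grows in every well should be recorded as having an MIC above the highest concentration tested.

Finally, she should rank the isolates by median MIC over the three days and give the range for each. A single twofold step is within the usual variation of a dilution assay, so isolates that close are best treated as similar.

The plan is approved as written. She should run the plates and choose reference isolates with consistent MICs toward each end of the ranking.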